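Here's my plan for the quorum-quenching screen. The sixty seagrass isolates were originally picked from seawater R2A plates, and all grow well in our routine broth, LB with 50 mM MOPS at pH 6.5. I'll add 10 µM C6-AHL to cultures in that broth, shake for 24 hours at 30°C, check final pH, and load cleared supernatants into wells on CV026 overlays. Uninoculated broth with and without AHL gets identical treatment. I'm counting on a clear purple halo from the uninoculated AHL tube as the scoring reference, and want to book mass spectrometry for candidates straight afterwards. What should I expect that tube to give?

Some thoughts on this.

A reference halo requires the AHL to survive incubation, diffuse from the well and induce violacein in CV026. The main threat to survival is opening of the lactone ring, which accelerates with alkalinity and heat. At pH 6.5 and 30°C, C6-AHL should suffer only partial loss over 24 hours. MOPS is near the bottom of its useful range there, but its capacity increases as pH rises, and an uninoculated tube has no metabolism to push it upward. Drift in the cultures will be caught by the final pH readings.

The marine origin of the isolates might suggest trouble from alkaline seawater or salt inhibiting the reporter. However, the seawater plates were used only for isolation, and the assay uses LB, which suits both the isolates and CV026. Sterile broth should contain no active degrading enzymes, and this short-chain AHL is unlikely to be lost substantially through evaporation or sticking to the tube.

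Detection also has a comfortable margin. C6-AHL is the standard inducer for CV026, and 10 µM is well above its response threshold. A typical 50 µL well would receive 0.5 nmol before any decay, so even losing half should shrink the halo only modestly. A failed overlay would be obvious from this same control, while broth without AHL would expose any background colour.

The uninoculated AHL tube should therefore very likely give a clear purple halo after a day or so of overlay incubation, with none around the plain broth. Run the screen as designed and book the mass spectrometry.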